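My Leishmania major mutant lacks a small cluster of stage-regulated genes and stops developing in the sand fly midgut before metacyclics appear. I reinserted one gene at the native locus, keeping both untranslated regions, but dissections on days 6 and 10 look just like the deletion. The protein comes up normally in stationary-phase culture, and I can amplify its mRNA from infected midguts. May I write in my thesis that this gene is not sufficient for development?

First immunostain parasites dissected from the flies, alongside an intact whole-cluster add-back, using gut-derived deletion cells for background. Even native-locus constructs can pass both your checks yet yield no detectable protein in the midgut. Compare cells of the same morphological stage, sampling before the arrest if expression begins by then. Write "not sufficient" only if your protein is properly expressed and the whole cluster rescues. Without that evidence, write "the construct did not rescue, and sufficiency is unresolved." If the expressing stage never forms, missing protein could be the arrest's cause or its result.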